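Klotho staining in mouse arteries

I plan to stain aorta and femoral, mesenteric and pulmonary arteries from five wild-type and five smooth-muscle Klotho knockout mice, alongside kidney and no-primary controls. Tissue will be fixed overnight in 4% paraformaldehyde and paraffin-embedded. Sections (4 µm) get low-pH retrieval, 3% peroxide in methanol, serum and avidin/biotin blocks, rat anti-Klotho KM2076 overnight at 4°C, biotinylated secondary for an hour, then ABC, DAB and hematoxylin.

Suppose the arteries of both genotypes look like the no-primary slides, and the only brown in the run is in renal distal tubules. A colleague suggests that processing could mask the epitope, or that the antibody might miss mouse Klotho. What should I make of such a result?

The straightforward reading is that these arteries contain no Klotho detectable by this stain. Your colleague's suggestions would undo that if the antibody could not bind mouse Klotho after this processing, but then the kidney would be blank too. Instead, mouse kidney taken through the same fixation, embedding, retrieval and detection stains in the distal tubules, exactly where Klotho belongs. Clean no-primary kidney sections exclude endogenous biotin or peroxidase as the source of that brown.

Masking would therefore have to be peculiar to arteries and complete in four different vascular beds, and there is little reason to expect that in identically treated 4 µm sections. Kidney is rich in Klotho, so trace arterial amounts could still fall below the detection limit, as with any negative stain. The matching genotypes fit the simple reading, since the wild type has no signal for the knockout to lose.

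The negative result holds. Report that Klotho was undetectable by immunohistochemistry in aorta and femoral, mesenteric and pulmonary arteries of both genotypes, under conditions that detected it in renal distal tubules.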